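In OpenFOAM volume-of-fluid simulations of an unbaffled 250 mL flask holding 40 mL of water, shaken at 250 rpm on a 25 mm orbit, a kink between base and cone lowers the liquid's crest and tail and adds a false shoulder. The worst point lies about 15 mm too low. The obvious geometry, a quarter torus topped by a cone, therefore gets heights wrong while the liquid's overall position looks right.

The kink causes most of this error despite shifting the wall by under a millimetre. It may deflect the flow, or act numerically through poor corner cells or sampling too near the wall.

Either way, make the junction tangent. This removes the shoulder and most of the height error, leaving a small mismatch in the tail. For maximum inner radius R, corner radius r and cone angle α from vertical, continue the base arc through 90° + α. Join the cone at height r(1 + sin α) and radius R − r(1 − cos α).

Drive the liquid with a rotating horizontal acceleration of (2πn)²d₀/2, for n revolutions per second and orbit diameter d₀. Use k-ω SST turbulence, which matches measured power input, whereas a laminar model can underestimate it by half. A 140 µm first wall layer is workable, though water's thin wall film is usually missing.

Plot the height where liquid fraction crosses 0.5 against angle around the flask, sampling 50–1050 µm from the wall in 200 µm steps. A nearly constant height all the way round indicates film, so move inward to find the bulk liquid.

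A shoulder alone does not prove a faulty junction, because smooth walls can give irregular tails at 450 rpm. To check, run sharp and tangent versions with the same mesh settings and overlay their outlines at several wall distances. If the sharp version alone runs low or has a shoulder, keep the tangent wall. If they agree, the kink is not the problem at that condition. Crest errors of a few millimetres can survive smoothing. For larger ones, check sampling distance, wall mesh and real flask dimensions.

Keep the sharp corner when the real vessel has one, or when comparing against an inviscid model that shares it. At vanishing viscosity the shoulder is absent, but agreement between two kinked models cannot validate real heights. The kinked model also suffices for rough angular position under the opening conditions.

The error's size isn't established for other fills, speeds, orbits, viscosities, vessels or solvers. Smoothing costs almost nothing, so wherever the real wall is smooth, model it that way.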